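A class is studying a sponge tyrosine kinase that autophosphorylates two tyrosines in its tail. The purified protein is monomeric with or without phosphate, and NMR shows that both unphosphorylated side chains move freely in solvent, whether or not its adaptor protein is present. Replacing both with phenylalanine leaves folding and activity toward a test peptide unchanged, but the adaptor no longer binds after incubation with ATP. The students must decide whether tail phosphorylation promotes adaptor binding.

The kinase is a monomer whose unphosphorylated tail tyrosines touch nothing, and all three answers follow from that.

Question 1. When can a phenylalanine replacement give the wrong direction?

It can mislead when the unmodified tyrosine hydroxyl has a job of its own, such as binding a neighboring subunit in a Wzc-like oligomer. Adding phosphate and removing the hydroxyl then both break the contact, so the mutant can resemble the phosphorylated protein. Direction must then come from an inactive kinase, a phosphatase mutant and their combination, all with intact tails.

Question 2. Does that concern apply to the sponge protein?

It does not. There is no oligomer to loosen and no hydroxyl contact to lose. Because folding and catalysis are also preserved, the double replacement is a reasonable stand-in for the unphosphorylated tail.

Question 3. What should the students conclude and do next?

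They should conclude that tail phosphorylation promotes adaptor binding. To apportion the effect, they should make each single replacement, incubate equal amounts of protein with ATP, and compare binding curves with those of the wild type and double mutant.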